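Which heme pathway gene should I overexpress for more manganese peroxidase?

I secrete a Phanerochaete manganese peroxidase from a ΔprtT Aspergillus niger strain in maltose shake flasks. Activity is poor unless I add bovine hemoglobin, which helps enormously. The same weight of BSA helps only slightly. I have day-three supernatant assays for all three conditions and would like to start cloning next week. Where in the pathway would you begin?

Try soy protein and skim milk before cloning anything. These heme-free supplements can reproduce hemoglobin's whole boost, even in a ΔprtT host. BSA reproduces only a small part, so using it as your sole protein control can make a strain with enough heme look starved of it.

1. Autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes, since filtered soy works less well. Filter your hemoglobin, because autoclaving it can cost over half the titre.
2. Set up unsupplemented, hemin-only, soy (5 g/L), milk (7.5 g/L) and protein-plus-hemin flasks. Prepare the hemin fresh. Add lower and higher protein doses, with hemoglobin at each matching dose.
3. Include 5 g/L casamino acids throughout to help separate protein effects from amino acid nutrition.
4. Start at 25 °C, initial pH 4.5 and 200 rpm, and tune from there. Warmer, less acidic or faster-shaken cultures can lose half their activity or more.
5. Assay daily for four days, since plain cultures may peak early while supplemented ones keep climbing.
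6. Calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented) from blank-corrected activities at matched times and doses.

If soy or milk scores near or above one, added heme is unnecessary for that titre. Keep supplementing and work on proteolysis and secretion, perhaps by disrupting the putative secretion regulator vsm1 for a modest gain. Prioritize heme genes only if hemin helps, alone or on top of protein.

The protein may divert residual proteases, but that is unproven. You can test it by following enzyme survival in cell-free spent medium with and without protein or protease inhibitors.

Results are mixed between labs, and hemin sometimes helps, so let your own flasks decide. Soy and milk also complicate purification and are unsuitable if your medium must stay chemically defined.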